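When can a reference value be reused? Fluorescent redox sensors are read against a midpoint, the potential at which half the molecules are oxidized. Attaching an enzyme can shift it, possibly by straining the protein, so the unattached sensor's value makes cells seem too oxidizing. A constant measured on one version drags estimates for another toward the original.

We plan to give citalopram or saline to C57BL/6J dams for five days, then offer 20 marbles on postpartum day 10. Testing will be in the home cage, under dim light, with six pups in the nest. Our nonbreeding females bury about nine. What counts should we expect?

Nine is our borrowed midpoint, and the mother is the altered sensor. The size of the shift has to be known separately: dams with pups bury about one marble, even in a new cage. Expect both groups at zero to two. The sensor's offset cancels in comparisons, but this floor erases them, making the drug seem ineffective.

1. Remove the pups to a warm place out of earshot 30 minutes before a 20-minute test.
2. Confirm that saline dams now score well above the floor.
3. Base drug expectations on mothers. Limited evidence indicates that 5 mg/kg/day intraperitoneally for five days brings separated dams back near one marble, while females that have never bred are unaffected.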